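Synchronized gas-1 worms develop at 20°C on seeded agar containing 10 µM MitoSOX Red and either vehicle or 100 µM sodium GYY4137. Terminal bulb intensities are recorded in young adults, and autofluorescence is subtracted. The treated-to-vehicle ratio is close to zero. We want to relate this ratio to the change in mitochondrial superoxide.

Concluding that superoxide has vanished ignores probe supply. Roughly, corrected fluorescence is F = kPS, where P is working mitochondrial probe, S is superoxide, and k is constant. Therefore,

F(treated)/F(vehicle) = [P(treated)/P(vehicle)] × [S(treated)/S(vehicle)].

GYY4137 can quench MitoSOX on agar, shrinking the first factor even when the second equals one. Evidence is limited, so hold S fixed: without worms, supply superoxide and compare blank-subtracted dye signals with and without donor. To bring the probe ratio toward one, pilot dye-free treatment, three M9 washes, and donor-free staining. Check membrane potential too, since it affects P.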